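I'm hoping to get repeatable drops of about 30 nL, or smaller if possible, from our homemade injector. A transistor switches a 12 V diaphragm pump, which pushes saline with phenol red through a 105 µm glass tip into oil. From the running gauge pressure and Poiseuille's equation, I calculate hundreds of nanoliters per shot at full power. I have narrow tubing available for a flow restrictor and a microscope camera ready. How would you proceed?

Leave the restrictor off for now, and try full power for 10 ms. Your calculation assumes steady pressure, which the needle probably never experiences while the motor is still starting. Your target may well be within reach as the rig stands.

Avoid turning the pump down to shrink the drops. Liquid moves only above the capillary threshold, 2γ/R, set by interfacial tension and meniscus radius. A weak drive seems to cross it unreliably, so you need longer pulses and end up with around twice the minimum volume.

Photograph about five shots beside a scale and apply V = πd³/6. Your 30 nL target is a sphere about 386 µm across. Keeping full power, trim the pulse by 1–2 ms per round until it misfires or the sizes become much more variable. Adopt the shortest duration that behaved well, and test it again with new drops. Ease the pressure back if you see a jet.

Experience with this approach is narrow, so let your own photographs settle the final volume.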